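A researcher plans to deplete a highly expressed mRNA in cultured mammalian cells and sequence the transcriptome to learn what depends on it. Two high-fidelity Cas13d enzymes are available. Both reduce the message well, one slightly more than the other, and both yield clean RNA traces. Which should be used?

Each bound target activates Cas13d to cut unrelated RNAs, so more target means more stray cutting. Non-targeting controls stay inactive and cannot cancel it. Against abundant transcripts, DjCas13d can thus shift hundreds of genes with rRNA apparently intact, whereas hfCas13d usually gives comparable depletion with far fewer changes. Abundance should therefore decide: for roughly the top 5% of transcripts, take hfCas13d, even at slightly lower knockdown. Findings differ between labs, so check an untargeted fluorescent reporter. A targeting/non-targeting signal ratio reproducibly below one warns of stray cutting.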